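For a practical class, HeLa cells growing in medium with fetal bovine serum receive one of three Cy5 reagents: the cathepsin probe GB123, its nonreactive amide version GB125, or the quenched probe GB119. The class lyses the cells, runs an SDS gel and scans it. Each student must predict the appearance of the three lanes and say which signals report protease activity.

These bands arise both from warhead reactions with cathepsins and from warhead-independent labeling of serum albumin, which withstands SDS-PAGE.

Question 1. Will the GB125 lane be empty?

Probably not. Like GB123, it should give a strong albumin band around 66 kDa, so surviving SDS does not prove a warhead reaction.

Question 2. What changes with GB119?

The albumin band should be weak, apparently because the probe stays quenched.

Question 3. How can students recognize real activity?

They should add an inhibitor-pretreated sample and count only bands that it loses and GB125 lacks.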